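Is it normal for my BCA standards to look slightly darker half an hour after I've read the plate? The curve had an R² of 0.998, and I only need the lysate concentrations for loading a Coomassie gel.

Yes, that's normal. The BCA reaction has no true endpoint, so colour keeps developing slowly at room temperature in both standards and samples. As long as you read them together and your lysates fell within the standard range, your original numbers are fine.

Use that reading, correct for any dilution, and load your gel. About 10 to 20 µg of lysate per mini-gel lane usually works well for Coomassie.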